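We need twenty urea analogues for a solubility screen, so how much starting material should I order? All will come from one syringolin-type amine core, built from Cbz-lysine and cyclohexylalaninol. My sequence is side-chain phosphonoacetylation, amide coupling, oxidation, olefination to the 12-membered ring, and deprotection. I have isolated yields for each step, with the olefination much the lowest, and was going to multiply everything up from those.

Fix the ring closure before sizing the order, because it dominates your requirement. Precursors with two NH amides often lose half or more there. With temporary 2,4-dimethoxybenzyl (Dmb) on the lysine ε-nitrogen, you can provisionally budget on keeping about four fifths. The site matters: on the cyclohexylalaninol nitrogen, Dmb could leave you with no core, probably because it blocks the adjacent aldehyde.

Add one step at the very beginning. Warm Nα-Cbz-lysine, 1.3 equivalents of 2,4-dimethoxybenzaldehyde, acetic acid and NaBH₃CN in methanol at 40 °C overnight. Phosphonoacetylate the isolated solid with 2 equivalents of diethylphosphonoacetyl imidazolide (Na₂CO₃, aqueous dioxane), then couple and oxidize as usual. Cyclize overnight at room temperature after a two-hour addition into Zn(OTf)₂, TMEDA and triethylamine (2.2, 1.2 and 4 equivalents; THF, about 5 mM). Heating at 50 °C in 9:1 TFA/thioanisole for four hours releases the fully deprotected core.

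Your side chain may behave differently, so take one small batch all the way through. Divide the total moles of core needed by that overall fractional yield, and add a reserve.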